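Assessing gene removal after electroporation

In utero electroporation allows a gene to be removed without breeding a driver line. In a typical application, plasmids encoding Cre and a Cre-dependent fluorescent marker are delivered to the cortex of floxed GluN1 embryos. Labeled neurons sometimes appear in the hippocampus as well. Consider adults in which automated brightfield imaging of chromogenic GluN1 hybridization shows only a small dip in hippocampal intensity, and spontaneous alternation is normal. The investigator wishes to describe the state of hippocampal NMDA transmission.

A layer containing both knockout and intact neurons can stain almost as darkly as a wholly intact one. Color development is nonlinear, and expressing cells probably hide their neighbors. Because the intact cells may also carry a task, normal behavior offers little reassurance. Loss on the order of half the neurons can go unnoticed, although that estimate is weakly established and predicts nothing about a particular preparation.

The decisive measurement is the proportion of individual neurons without synaptic NMDA currents. Pooled amplitudes confuse mosaic loss with an even reduction. Marker counts can exaggerate deletion, since fluorescence requires one recombination event and a knockout requires two.

1. Locate the exposed areas from the marker. Sample every relevant subfield and layer at the behavioral testing age, in several animals and in floxed controls without Cre. To represent the whole layer, choose cells regardless of their fluorescence.
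2. Record spontaneous excitatory currents under voltage clamp near −77 mV. The bath should lack magnesium and contain GABA receptor blockers and 15 µM glycine.
3. Introduce 20 µM NBQX. Call a neuron positive when slow events continue and are subsequently abolished by 50 µM D-AP5. Call it negative when its events are all fast and NBQX removes them.
4. Verify that essentially every control is positive and that each negative neuron had definite baseline activity. Among the twenty largest events in two minutes, rise and decay should be faster in negative neurons.
5. State the number negative out of the number tested, the animal count and an exact binomial interval, accounting for clustering within animals. A margin d at an expected fraction p takes approximately 3.84p(1−p)/d² independent cells, or about 43 when p is 0.5 and d is 0.15.

Where recording is unavailable, describe the dip as consistent with partial, mosaic deletion, and add that many neurons may lack functional receptors, although this was not tested. Report normal alternation separately as a behavioral finding.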